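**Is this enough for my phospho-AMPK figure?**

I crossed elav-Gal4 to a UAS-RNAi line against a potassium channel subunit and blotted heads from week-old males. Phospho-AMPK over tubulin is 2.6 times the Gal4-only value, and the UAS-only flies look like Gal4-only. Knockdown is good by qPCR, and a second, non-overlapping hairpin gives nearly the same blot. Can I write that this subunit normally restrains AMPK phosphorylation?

**Best answer:** Not yet. Neuronal expression of a hairpin can roughly double or triple head phospho-AMPK even if it targets nothing in the fly. Neither parental control drives a hairpin, both knockdowns do, and qPCR only shows that the transcript fell.

Cross elav-Gal4 to a GFP or luciferase hairpin, matching background, vector, hairpin type and insertion site where possible. Drive two or three hairpins against unrelated genes as well. Raise these alongside your existing genotypes and probe shared gels for phospho-AMPK, total AMPK and tubulin.

The number to test and report, with a confidence interval, is knockdown divided by driven non-targeting control. If your GFP hairpin came out at 2.0 times Gal4-only, you would be left with 2.6/2.0 = 1.3-fold.

Landing among the control hairpins leaves your claim unsupported, though not disproved. If you land clearly above them, confirm with a mutant. Evidence for this background rise is narrow and its mechanism is unsettled, so let your own controls set the bar.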